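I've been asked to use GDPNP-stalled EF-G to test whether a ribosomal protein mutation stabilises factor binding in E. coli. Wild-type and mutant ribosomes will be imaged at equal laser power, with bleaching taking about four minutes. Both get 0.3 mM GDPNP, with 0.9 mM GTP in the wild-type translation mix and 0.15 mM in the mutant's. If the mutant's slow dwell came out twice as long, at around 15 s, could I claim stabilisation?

Dye loss won't explain it, being equal in both samples and far slower than the dwells.

However, matching an inhibitor's concentration doesn't match its competition with substrate. If a bound enzyme can shed the inhibitor and refill, scarcer substrate means more rounds of inhibition before it gets away.

My ratios are 1:3 for wild type and 2:1 for the mutant. The mutant has poorer odds of receiving GTP, so it could look stickier with no effect of the mutation at all.

Higher GDPNP:GTP makes EF-G stalls more frequent and up to severalfold longer, probably because escape involves exchanging analog for GTP on the ribosome. A doubling would therefore prove nothing.

I'll give both ribosomes the same series, 1:9, 1:2 and 3:1 at 1 mM total, with GTP-only controls. Each condition gets its own fitted slow lifetime and fraction. Only a difference at matched ratios counts as the mutation's, and if the lifetimes climb with ratio, it could reflect slower nucleotide exchange as well as tighter binding.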